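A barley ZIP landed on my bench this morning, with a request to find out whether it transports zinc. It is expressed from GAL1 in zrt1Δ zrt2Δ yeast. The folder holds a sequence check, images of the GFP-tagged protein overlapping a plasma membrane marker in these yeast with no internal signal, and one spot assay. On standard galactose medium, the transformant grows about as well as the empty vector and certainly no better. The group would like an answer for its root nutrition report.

Writing "no transport" now would mistake an undemanding plate for a negative result. Standard medium can supply enough zinc for this mutant to get by, so a working importer may show no advantage.

Is there any reason to expect transport to hurt growth? That concern arises when an ER or Golgi ZIP slows the strain on induction, apparently by releasing luminal zinc into the cytosol. Then I would look for rescue by TPEN. But this protein is at the plasma membrane in the very yeast I'm testing, with none visible inside. It would bring zinc in from the medium, so ordinary low-zinc complementation is the right test.

I'll match cell densities and spot tenfold dilutions of the barley strain, the vector and a ZRT1 positive control on galactose medium made zinc-limiting with EDTA. A zinc-replete plate will confirm equal loading. After about three days at 30 °C, better growth than the vector under limitation will support zinc uptake. If only the positive control benefits, I'll report no complementation under these conditions.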